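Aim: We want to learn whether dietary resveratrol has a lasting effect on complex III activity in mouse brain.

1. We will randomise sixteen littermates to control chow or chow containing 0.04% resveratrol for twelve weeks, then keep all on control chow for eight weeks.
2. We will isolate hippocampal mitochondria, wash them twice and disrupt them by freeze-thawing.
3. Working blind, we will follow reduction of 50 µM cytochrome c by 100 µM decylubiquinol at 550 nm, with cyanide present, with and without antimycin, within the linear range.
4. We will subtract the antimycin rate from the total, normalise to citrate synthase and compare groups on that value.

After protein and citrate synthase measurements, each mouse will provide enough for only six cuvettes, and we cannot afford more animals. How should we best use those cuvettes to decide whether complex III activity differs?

Decylubiquinol reduces cytochrome c without any enzyme, so some of the six cuvettes have to measure background. The antimycin cuvettes capture that reaction along with any insensitive activity in the preparation. My question is whether they deserve half the material.

Suppose the total rate is 100 units, the background is 30, and each reading has a standard deviation of five. Three cuvettes of each kind give an error of about four units on a difference of 70, or 6%. If mice vary by around 15%, including the citrate synthase measurement, the combined spread is about 16%. Even perfect cuvette readings would only bring that back to 15%. These figures are illustrative, but I see little to gain from a four-and-two split or from sharing a background across mice, and sharing would assume that all preparations have the same insensitive rate.

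I also wonder about resveratrol itself, since it can act as a reductant and affect respiratory enzymes directly. The mice will eat only a milligram or two daily, however, and clear it over hours. After eight weeks without it and two mitochondrial washes, I would expect nothing meaningful to reach the cuvette. Cyanide prevents reoxidation of cytochrome c, freeze-thawing gives the substrates access, and working within the linear range deals with substrate depletion. Normalising to citrate synthase makes the result activity relative to a marker of mitochondrial content, which suits the aim.

The real limit is eight mice per group. With the spread I assumed, there is a good chance of detecting a difference of about 25%, while one of 10% would usually be missed. No arrangement of cuvettes changes that much.

I would go ahead as outlined, using three matched pairs per mouse, with and without antimycin, and I am fairly confident that this is close to the best use of the material. Run the members of each pair together from the same decylubiquinol preparation, since it oxidises on standing. Average the three differences and normalise to give one value per mouse, then report the group difference with its confidence interval, so that an inconclusive result is not mistaken for no lasting effect.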